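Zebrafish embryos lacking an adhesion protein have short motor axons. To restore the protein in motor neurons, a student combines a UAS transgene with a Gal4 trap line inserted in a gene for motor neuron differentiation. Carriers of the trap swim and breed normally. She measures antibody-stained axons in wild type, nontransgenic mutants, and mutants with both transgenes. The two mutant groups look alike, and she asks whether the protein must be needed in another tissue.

**1. What would a quick verdict of "no rescue" get wrong?**

It would treat the Gal4 line as harmless. The insertion may disable one copy of a gene these neurons need, which could matter in mutants despite the health of ordinary carriers. If the trap shortens axons and the restored protein lengthens them, the changes can cancel.

**2. Which comparison separates these possibilities?**

She needs mutant siblings carrying one copy of the same trap without the UAS transgene, staged and stained identically. Call their mean length D, that of mutants with both transgenes R, and that of wild type W. Recovery is R − D, reported with its confidence interval, and the fraction recovered is (R − D)/(W − D). Comparing D with nontransgenic mutants tests whether this particular trap does anything, which is so far only a possibility.

**3. What may she claim?**

For now, she can say only that normal length was not restored. Even partial recovery over D could reflect correction of the trap's harm alone, so she should confirm it with an independent motor neuron driver.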